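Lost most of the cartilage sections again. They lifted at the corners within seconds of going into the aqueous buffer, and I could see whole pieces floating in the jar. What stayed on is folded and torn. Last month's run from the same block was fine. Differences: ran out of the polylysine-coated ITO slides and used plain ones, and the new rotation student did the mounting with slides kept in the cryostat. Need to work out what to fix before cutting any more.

The plain slides are my main suspect. Cartilage adheres poorly and swells in aqueous buffer, so without polylysine it lifts from the corners. Cold mounting may have added to it if the sections never fully thawed onto the glass. The block worked last month, so I can leave that alone.

I'll get coated slides or coat our own with 0.01% poly-L-lysine for five to ten minutes on the clean conductive side, then rinse in water and dry overnight. I'll also watch the student mount one. Chilled slides are fine provided the back is warmed with a finger until the whole section melts flat, followed by 20 to 30 minutes in the desiccator.

Before cutting a series, I'll test coated and plain slides, each with the student's mounting and with thorough thawing and drying, using two spare sections per condition. That will show whether one change or both mattered. Any unwashed slides from this batch can test extra drying first.

If corners still lift, I'll add 30 seconds each in 70% and 95% ethanol before the buffer, provided the analytes tolerate it, and pipette the buffer onto a flat slide instead of dipping. After that, the fallbacks are thinner sections or conductive adhesive tape. I should also set aside a reserve box of coated slides.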